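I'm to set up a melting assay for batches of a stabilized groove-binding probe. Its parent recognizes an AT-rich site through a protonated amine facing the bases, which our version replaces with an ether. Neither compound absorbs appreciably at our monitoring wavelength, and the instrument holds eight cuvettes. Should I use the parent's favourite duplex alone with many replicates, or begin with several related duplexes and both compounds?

Optical interference would be the usual worry, but neither compound absorbs where I'll be reading.

I'm more interested in the fact that the standard would be inherited from a molecule with a contact that ours lacks. One contact can stabilize the right pairing while destabilizing wrong ones. Take it out and both effects go, so a former loser may come first.

The amine plausibly likes the AT groove's negative potential and dislikes guanine's protruding amino group. If so, a good batch could barely shift the favourite's melting temperature, and I'd reject it with excellent reproducibility.

I'll take the second route, because deleting a recognition group can reverse a preference as well as blur it. I know this from just one colibactin analog, a DNA crosslinker, so it's only a possibility for our probe. I'll use matched single-site duplexes with single and double GC substitutions at the centre and flanks. Both compounds will go in the same buffer, below saturation, and I'll rank each one's binding separately, allowing for each duplex's own stability. Our probe's best duplex will become the batch standard, and I'll call it AT-selective only if its ranking follows the parent's.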